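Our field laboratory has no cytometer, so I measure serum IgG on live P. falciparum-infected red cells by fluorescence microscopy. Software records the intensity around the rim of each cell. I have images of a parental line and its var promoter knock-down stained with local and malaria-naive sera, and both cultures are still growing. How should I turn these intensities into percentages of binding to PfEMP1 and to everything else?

You need one more imaging session. The knock-down seems to display some PfEMP1, which a camera records just as a cytometer would. Counting its whole rim signal as other antigens could roughly double their percentage.

Incubate stage-matched pigmented trophozoites of both lines in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Add inhibitor, wash, stain with serum at 1:10, and image at fixed, unsaturated settings. Keeping the dose low is essential, because it generally cuts PfEMP1 while reportedly sparing RIFINs, which are cleaved at 1 mg/mL.

Subtract the rim intensity of uninfected cells, then each preparation's naive mean. For clearly reactive sera, divide the digested knock-down value, T, by the undigested parental value, P. Other antigens account for 100 × T/P percent, and PfEMP1 for the rest.

Support for this correction is limited, so try 0, 5 and 10 µg/mL first and see whether both lines dim to a common floor. It will not work for trypsin-resistant PfEMP1, including some VAR2CSA types.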